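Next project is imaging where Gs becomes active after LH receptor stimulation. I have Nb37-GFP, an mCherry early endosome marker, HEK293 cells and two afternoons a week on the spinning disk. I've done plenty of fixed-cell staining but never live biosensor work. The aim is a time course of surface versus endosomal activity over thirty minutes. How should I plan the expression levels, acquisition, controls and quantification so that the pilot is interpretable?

I'd spend the first two afternoons finding the lowest usable Nb37 expression, then attempt the time course. Excess Nb37 hides recruitment under cytosolic fluorescence and can perturb signaling. In polylysine-coated 35 mm glass dishes, try 25, 75 and 200 ng Nb37-GFP with 500 ng LH receptor and 100 ng endosome marker, and image at 24 to 48 hours. Choose dim cells without swollen endosomes. If your receptor has an extracellular FLAG tag, label it live with a far-red antibody to identify expressing cells and follow internalization.

Image at 37°C in HEPES-buffered, phenol red-free medium, using a 60x or 100x oil objective and focus lock. Start with low laser power, 100 to 200 ms exposures and three planes every 30 seconds. Record five minutes of baseline, then gently add prewarmed LH to about 10 nM. Acquire both colors at each plane before moving, because LH receptor endosomes are small and mobile.

Include vehicle, cells without receptor, and GFP alone in place of Nb37, plus single-color dishes for bleed-through. The β2 adrenergic receptor with 10 µM isoproterenol is a good positive control to learn on. Once you see a response, use dynamin K44A to test its dependence on endocytosis, and Gαs knockout cells with rescue to establish specificity. Nb37 can also respond to Gq/11, which LH receptor activates at high expression and hormone levels. To see whether that matters in your imaging, compare DMSO with the Gq/11 inhibitor YM-254890 at 1 µM, added 30 minutes ahead and left in. Keep using it if either compartment's time course changes.

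In Fiji, draw masks from the markers, never from Nb37. The surface mask can come from the receptor label or, in unlabeled cells, a far-red membrane dye. Subtract background, divide each compartment's GFP by nearby cytosol, and normalize to baseline. Aim for ten cells per condition on each of three days, treating days as replicates. Compare timing between compartments rather than absolute amplitude, since Nb37 reports a nucleotide-free activation intermediate rather than total active Gs.

The main trap is that LH receptor largely enters APPL1-positive very early endosomes, which EEA1 or Rab5 markers can miss. Score Nb37 at receptor-positive puncta too, and add an APPL1 marker if needed. If surface recruitment is too faint, try TIRF.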